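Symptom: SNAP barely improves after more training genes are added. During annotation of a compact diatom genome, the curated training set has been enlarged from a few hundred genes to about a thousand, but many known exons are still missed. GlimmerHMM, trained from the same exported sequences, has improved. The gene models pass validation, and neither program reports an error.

Possible cause: The exported flanks are too long for SNAP. Their cost can grow with the training set and swallow the benefit of added genes. GlimmerHMM is much less affected, so its progress does not clear the export.

Fix: Keeping the gene list constant, regenerate the files with 250, 500 and 1,000 flanking bases per side. Retrain both programs on each, and measure exon sensitivity and specificity inside curated genes excluded from training. Retain each program's best length separately. This pattern is not established across genomes, so confirm the ranking with resampled training genes.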